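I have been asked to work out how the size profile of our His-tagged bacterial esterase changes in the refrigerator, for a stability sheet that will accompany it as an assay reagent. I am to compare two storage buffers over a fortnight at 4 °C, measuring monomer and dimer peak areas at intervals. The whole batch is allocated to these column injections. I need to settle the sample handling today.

My first thought is whether I should leave the protein cold for that long. I would hesitate if it were headed for crystal trays. I know of a bacterial protein whose dimer peak is said to grow at 4 °C while its ability to crystallize fades. For that sort of job, I would separate the peaks and screen both promptly, and I would trust aged dimer only after comparing it with fresh.

But every bit of this batch is going into injections, and the sheet is supposed to describe refrigerated material. Any shift between the peaks is my result. Freezing the stock would change the storage history I have been asked to examine, and purifying out one species midway would disturb the mixture I am following.

So the straightforward design is right. I will start both buffers at the same protein concentration, take a day-zero trace, and keep the injection volume and column method constant. Both tubes go into the refrigerator today and stay there between samplings for the full fortnight.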